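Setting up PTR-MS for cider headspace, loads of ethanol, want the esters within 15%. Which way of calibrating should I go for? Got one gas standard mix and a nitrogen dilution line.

Calibrate at the same ethanol level as your samples, and dilute both heavily, because ethanol depletes H3O+ and changes ester sensitivities. Start with headspace diluted about 1:100 in nitrogen, increasing this until m/z 21 stays within about 10% of its clean value.

Run five levels of your gas mix, adding headspace from ethanol in water at your cider's strength, with identical temperature, dilution and drift settings. Use warmed lines, and check that doubling the dilution halves the ester signals.

Esters absent from the mix need their own standards, as calculated sensitivities won't reliably achieve 15%. For those, or for concentrations in the liquid, spike pure esters into model cider and verify by standard addition. Isomers and shared fragments need GC separation or reporting as sums.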